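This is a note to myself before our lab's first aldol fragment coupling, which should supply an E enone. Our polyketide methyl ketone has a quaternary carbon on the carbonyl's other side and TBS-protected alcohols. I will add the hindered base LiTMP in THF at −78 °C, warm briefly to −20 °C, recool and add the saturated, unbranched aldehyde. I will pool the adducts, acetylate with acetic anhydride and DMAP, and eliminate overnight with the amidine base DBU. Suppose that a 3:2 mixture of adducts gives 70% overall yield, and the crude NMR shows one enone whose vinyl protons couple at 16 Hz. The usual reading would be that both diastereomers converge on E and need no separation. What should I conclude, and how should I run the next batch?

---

Let's see whether the single enone could be hiding anything. The obvious alternative is that only one adduct eliminates while the other is lost. From 100 parts of ketone, a 3:2 mixture gives at most 60 parts of the major adduct. Taking your 70% as enone over the whole sequence, the minor one must supply at least ten parts, and more if the earlier steps lose anything. That doesn't prove equal efficiency, but three steps at about 89% each would account for the yield without any selective loss.

Could the adducts be regioisomers? The quaternary carbon has no proton, so the ketone can enolise only at the methyl group. Silyl migration during the warm-up is conceivable, but adducts with differently placed TBS groups should give different enones, and you see one. The natural assignment is a pair of epimers at the new alcohol centre, and 3:2 is ordinary for a lithium methyl ketone enolate.

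Then could those epimers demand opposite alkene geometries? That would be a concern with an alpha substituent and a stereospecific elimination. Here the alpha carbon is a methylene, so either epimer can lose a proton from a conformation leading to E, and elimination erases the only centre that distinguishes them. With DBU, it probably proceeds through the enolate anyway, and the bulky acyl group strongly favours lying trans to the chain. The 16 Hz coupling fits E, against roughly 11 to 12 Hz for Z. Since you saw it in the crude material, chromatography hasn't concealed a substantial second isomer.

Overnight DBU might also shift the double bond out of conjugation, but an unbranched saturated chain offers little to stabilise that product, and nothing you describe suggests it formed.

So I'm confident the usual reading is right: both diastereomers converge on the E enone, within the few percent that crude NMR can miss. Separating them would cost material and gain you nothing. Run the next batch exactly as before, pooling the adducts, acetylating and eliminating overnight with DBU.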